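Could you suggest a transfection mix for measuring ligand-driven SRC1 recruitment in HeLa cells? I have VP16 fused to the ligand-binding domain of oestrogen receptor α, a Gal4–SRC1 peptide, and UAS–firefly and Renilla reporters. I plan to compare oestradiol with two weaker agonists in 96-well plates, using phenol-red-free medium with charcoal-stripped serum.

Background oestrogens would be the usual concern, but your medium and serum deal with those.

You are also lifting a binding pair out of a larger complex, which can hide an interaction if one member depends on a partner left behind. That happens with the bile acid receptor FXR. Even with Gal4 binding the DNA, it can need cotransfected RXR, probably because HeLa cells have too little. Otherwise weak agonists can seem not to recruit SRC1, and even a potent one can miss PGC-1α.

This trap requires a separate dimer partner that can run short. Oestrogen receptor α pairs with itself, through the very domain you are expressing, so your construct supplies its own partner. Use the ordinary mix of two fusions and two reporters, treat the next day, and compare firefly/Renilla with vehicle a day later.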